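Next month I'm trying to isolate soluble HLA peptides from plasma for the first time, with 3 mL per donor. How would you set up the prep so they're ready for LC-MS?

I'd use W6/32 immunoprecipitation, acid elution and C18 cleanup, assuming you want class I. Expect hundreds to a few thousand peptides from 3 mL, varying considerably by donor.

- Thaw EDTA plasma on ice, add protease inhibitors, spin at 16,000 g for 10 minutes and avoid the fat layer. Dilute with an equal volume of PBS. No detergent is needed.
- Preclear with plain Sepharose, then rotate overnight at 4 °C with 100 to 200 µg W6/32 on about 50 µL protein A beads. Crosslink the antibody first, since plasma IgG competes for protein A.
- Wash in a small column with 20 mM Tris, pH 8, using several mL each at 150 mM, 400 mM, 150 mM and finally no NaCl.
- Elute three times with 100 µL of 1% TFA.
- Load onto conditioned C18, wash with 0.1% TFA and elute with 28% acetonitrile in 0.1% TFA, leaving most protein behind.
- Dry, redissolve in 10 µL of 0.1% formic acid, and inject at least half.

If IgG overloads the cleanup, couple W6/32 directly to CNBr-activated Sepharose or add a prerinsed 10 kDa filter after acid elution, at some cost in peptide.

Use low-bind plastics, and rehearse on pooled plasma alongside an irrelevant antibody control. An unspecific search should give mostly 9-mers with clear motifs, whereas ladders of fibrinogen or apolipoprotein fragments call for more washing. If yields are poor or you see polymer peaks 44 Da apart, compare a hydrophilic interaction (HILIC) tip on half the eluate, since this C18 step can lose the most polar and most hydrophobic peptides while carrying over polymers that suppress ionisation.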